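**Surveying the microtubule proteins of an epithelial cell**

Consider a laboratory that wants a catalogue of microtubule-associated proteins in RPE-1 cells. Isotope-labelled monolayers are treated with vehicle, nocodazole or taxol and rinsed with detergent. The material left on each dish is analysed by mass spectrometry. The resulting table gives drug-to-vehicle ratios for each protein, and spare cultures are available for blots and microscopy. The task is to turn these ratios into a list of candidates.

Each ratio arises from everything that resists detergent, including microtubules, nuclei and other insoluble structures. That background also responds to the drug, so for any protein:

Change in residue = gain on other retained structures − loss from microtubules.

Thus nocodazole lowers residual tubulin but can raise dynein, dynactin, BICD2 and LIS1, apparently because they move to the extraction-resistant nuclear envelope. Assuming a constant background would misclassify a microtubule motor as a non-binder. Dynein can serve neither as a loading control nor as a positive control for microtubule loss.

The full procedure has six steps.

1. Titrate nocodazole by tubulin staining, beginning at 6 µM for one hour. A few stable microtubules will persist. Include vehicle and taxol (6 µM, 30 minutes).
2. Extract for five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA, 30% glycerol and 0.1% each of NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol. Dissolve the residue in 8 M urea.
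3. Verify that nocodazole depletes tubulin and either EML4 or MAP4.
4. Mix labelled residues equally and calculate normalised log2(drug/vehicle) across replicates. Rank by nocodazole depletion, test sliding windows of ten proteins for enrichment in microtubule annotation, and cut where enrichment is absent for ten consecutive windows.
5. Read depletion as suggesting association and gain as suggesting relocation, particularly when partners rise together. Do not demand taxol enrichment, since taxol displaces MAP4 and EB3.
6. Image candidates with and without nocodazole, before and after extraction. For those that rise, inspect the nuclear rim first.

Weak binders may wash out, so a flat or rising signal never excludes binding. The fractionation evidence rests on one human cell line. Envelope recruitment has independent support for dynein and LIS1 but is partly inferred for their partners, and it may vary with cell type and cell-cycle stage. Step 6 tests it in your cells.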